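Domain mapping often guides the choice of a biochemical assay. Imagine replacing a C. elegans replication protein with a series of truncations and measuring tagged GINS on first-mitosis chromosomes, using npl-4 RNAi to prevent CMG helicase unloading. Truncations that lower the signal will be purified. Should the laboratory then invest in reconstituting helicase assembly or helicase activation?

Follow GINS and histone from meiosis II to mitosis in the same embryos before choosing. A low mitotic signal fits both defects, because embryos depleted of the activator SLD-2 recruit GINS yet can reach mitosis with little left.

For truncations whose early signal fades, try scoring the condensed chromosomes of early S phase, alongside SLD-2 depletion and an assembly control lacking DNSN-1. GINS that lingers through delayed decondensation indicates an activation fault. If CDC-45 is there too and early EdU uptake is low, build the activation assay for that truncation.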